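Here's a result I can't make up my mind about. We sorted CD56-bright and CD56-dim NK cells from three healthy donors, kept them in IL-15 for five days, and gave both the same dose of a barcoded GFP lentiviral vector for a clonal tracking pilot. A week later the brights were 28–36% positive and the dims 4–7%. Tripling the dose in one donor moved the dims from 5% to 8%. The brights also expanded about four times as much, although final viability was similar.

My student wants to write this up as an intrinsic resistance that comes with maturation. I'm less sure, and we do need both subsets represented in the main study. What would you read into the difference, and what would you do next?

The difference looks real, but maturation is confounded with proliferation. Brights respond more strongly to IL-15 and, if your vector uses VSV-G, may express more of its receptor, LDLR. The weak dose response suggests an entry or post-entry barrier, but comes from one donor. For now, I would report lower transduction under these conditions.

Next, compare your vector with a BaEV pseudotype on RetroNectin, after either IL-15 alone or stimulation with IL-21-expressing K562 feeders. Stain for LDLR, label with CellTrace Violet, and measure GFP within matched divisions, plus copy number to catch silent integrations. Rescue by BaEV implicates entry, while rescue by feeders implicates activation. A persistent gap would strengthen your student's case.

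For the main study, favour BaEV without feeders, which alter phenotype and clonal output. Transduce subsets separately, starting with more dims to balance barcode numbers. If dims remain limiting, try replacing RetroNectin with 24 hours in medium thickened to about 3 centipoise with methylcellulose. This improves BaEV transduction of expanded NK cells but is unproven in sorted dims, so compare yield and copy number first.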